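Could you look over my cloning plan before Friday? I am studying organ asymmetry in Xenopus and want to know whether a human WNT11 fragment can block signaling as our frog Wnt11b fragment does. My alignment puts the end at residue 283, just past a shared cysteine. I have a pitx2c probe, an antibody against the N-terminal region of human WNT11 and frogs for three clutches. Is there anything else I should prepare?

Prepare stops after 271 and a neighboring position as well, with no added residues. Endpoints do not reliably carry across species: losing those 12 residues makes human WNT11 more potent and frog Wnt11b less so. I favor 271, though few alternatives have been tested.

Inject matched doses dorsally within each clutch, including full-length WNT11 and your frog fragment. Using your antibody, divide each human band by its loading control and compare with full-length. Record pitx2c as left, right, bilateral or absent. Take forward an abundant fragment that increases absence, since bilateral expression points to excess activity.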